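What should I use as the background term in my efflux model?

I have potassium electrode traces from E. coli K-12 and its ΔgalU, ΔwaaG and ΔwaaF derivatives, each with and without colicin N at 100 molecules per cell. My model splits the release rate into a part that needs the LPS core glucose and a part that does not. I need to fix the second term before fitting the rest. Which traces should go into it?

Most people would average ΔgalU and ΔwaaG, since both affect the glucose and both look partly sensitive in growth assays. That would hand your model a large, false glucose-independent term.

WaaG attaches the glucose, whereas GalU only supplies UDP-glucose, and cutting a supply can be leaky. At your dose, expect ΔgalU to release potassium almost like the parent, while ΔwaaG and ΔwaaF stay flat over about seven minutes. With roughly a million LPS molecules per cell, even a hypothetical 1% remainder would outnumber your colicin a hundredfold. That explanation is plausible, but you would have to examine the LPS to confirm it.

Zero each trace at addition, subtract its untreated drift, and divide the initial slope by the parent's corrected slope. Using at least three independent runs, check that treated ΔwaaG matches untreated ΔwaaG. If so, take your background from it, with ΔwaaF as a cross-check, and fit ΔgalU separately as a responder.

Keep that term for short, low-dose efflux only, because growth can rank these strains quite differently.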